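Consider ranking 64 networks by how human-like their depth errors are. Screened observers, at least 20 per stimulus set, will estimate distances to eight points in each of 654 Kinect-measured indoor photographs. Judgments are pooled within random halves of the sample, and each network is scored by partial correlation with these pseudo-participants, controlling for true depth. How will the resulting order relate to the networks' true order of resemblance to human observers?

Pooling could in principle create an average observer who resembles nobody. However, averaging and removing a linear depth trend are both linear operations, so a network's covariance with the pooled residual equals its average covariance with the individual residuals. Reducing noise raises all the correlations by a common factor. Observers with larger errors receive somewhat more weight, but substantial reordering would require subgroups with different error patterns favouring different networks. With screened observers viewing the same pictorial cues, that is unlikely to dominate.

The Kinect reference is not entirely neutral either. Subtracting the same mistaken depth from people and networks creates shared residual error, particularly at edges, glass and mirrors. Ordinary sensor errors are roughly a few centimetres, against judgment and network errors of tens of centimetres or more. Gross failures would have to be fairly common to rearrange the ranking, and invalid readings can be masked.

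Finally, controlling linearly for depth leaves any curved compression of distance in the residuals. Networks sharing that curvature will score higher, but this is itself a resemblance in depth errors. It affects what the score means without invalidating it.

The resulting order should therefore closely follow the networks' true order of resemblance to the typical observer on these photographs. With 5,232 points, broad separations should be stable, although near neighbours may swap. The correlations will exceed those obtained with single observers, while the ordering should remain much the same.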